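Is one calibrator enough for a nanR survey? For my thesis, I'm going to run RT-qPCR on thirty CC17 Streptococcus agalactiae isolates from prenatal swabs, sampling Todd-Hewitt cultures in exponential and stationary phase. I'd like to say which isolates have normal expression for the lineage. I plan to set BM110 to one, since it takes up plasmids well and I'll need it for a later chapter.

The easy plasmid uptake is the clue that you need a different strain. BM110 owes it to the absence of SagCOH1II, a restriction-modification system present in some 90% of CC17. Besides excluding plasmids, this system methylates DNA immediately upstream of the nanR start codon and raises the transcript's abundance. BM110 consequently runs low in both of your growth phases. If you define it as normal, you can expect to mislabel most of your collection as high.

Start by screening your isolates and reference for SagCOH1II, either by PCR or in their assemblies. COH1 is the positive control. You can verify methylation with a 1 h Cfr13I digest of genomic DNA at 37°C, which fragments BM110 DNA and spares DNA that the system has modified.

Next, measure nanR against gyrA, matching OD600 across strains within each phase, and compare carriers with noncarriers. You can keep BM110 on the plate as an example of the minority, but make COH1 the strain you set to one.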